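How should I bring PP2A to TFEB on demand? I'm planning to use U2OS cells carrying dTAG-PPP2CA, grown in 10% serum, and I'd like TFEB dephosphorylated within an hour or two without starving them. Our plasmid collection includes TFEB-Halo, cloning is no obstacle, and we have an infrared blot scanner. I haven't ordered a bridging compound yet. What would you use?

Best answer: Be careful about letting an available plasmid choose your chemistry. Tags and their ligands aren't neutral handles. Engaging one can change how much of a protein survives, and bringing an enzyme close doesn't ensure that it can work.

Your Halo construct would lead you to a chloroalkane such as PhosTAC7 or HDPIC. With this pairing, both make the TFEB band fainter as the dose rises, without moving it. Covalent labelling may destabilise the fusion, although that is unproven. A phospho-antibody alone would tell you that you had succeeded when you merely had less TFEB.

I'd clone TFEB with bromoTAG and get BDPIC, which links it non-covalently to your existing phosphatase. Begin with 100 nM for two hours, and take earlier samples too, because with overexpressed proteins the shift peaks in 15–30 minutes.

Every combination of target and tags needs checking, so run a dose series in lines with active PPP2CA, H118Q and dTAG alone. Adjust transduction to match levels, as the mutant can express poorly. Measure the whole TFEB smear over a loading control, and separately phospho-signal over total TFEB. Believe a shift or a lower phospho ratio only if it needs both BDPIC and active enzyme.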